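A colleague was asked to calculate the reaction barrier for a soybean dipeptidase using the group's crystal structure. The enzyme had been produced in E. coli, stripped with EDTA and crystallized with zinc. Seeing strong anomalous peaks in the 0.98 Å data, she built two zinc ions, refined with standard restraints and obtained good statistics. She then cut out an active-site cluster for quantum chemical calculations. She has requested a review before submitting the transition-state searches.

The calculations should wait, because the barrier depends on an element that has not been identified. Host manganese can remain in both sites despite EDTA and added zinc. It would have passed her checks, since it gives anomalous peaks at 0.98 Å, its lower electron count disappears into B-factors, and restraints disguise its slightly longer bonds. Yet it would require a different spin state and would activate water differently. Whether it is present here can only be settled by measurement.

She should back-soak a crystal and look for fluorescence at 5.90 keV (manganese) and 8.64 keV (zinc). She should then collect from that crystal at 0.98 and 1.305 Å, on either side of the zinc edge, preserving Friedel differences. In anomalous maps with matching phases and resolution, calibrated against sulfur, a zinc peak loses about four-fifths of its height at the longer wavelength. A manganese peak gains about 60 percent, though fluorescence must distinguish it from neighboring metals.

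If zinc is confirmed, the jobs can run. Otherwise she should refine the supported metal and rebuild the cluster from those coordinates.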